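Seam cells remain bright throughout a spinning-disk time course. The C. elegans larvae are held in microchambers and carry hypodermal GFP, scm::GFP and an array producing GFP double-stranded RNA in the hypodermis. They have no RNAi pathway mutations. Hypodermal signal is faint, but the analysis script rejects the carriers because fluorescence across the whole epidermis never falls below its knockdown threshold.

The likely cause is successful local silencing. An intron-spaced hairpin made in the hypodermis need not visibly reduce seam GFP, despite intact systemic RNAi. A threshold that expects both tissues to go dark will discard useful animals.

To fix this, draw separate hypodermal and seam regions and judge knockdown from the hypodermal region alone. Choose laser power and exposure for each tissue using stage-matched siblings without the array, then lock those settings. Lengthening the exposure to see residual hypodermal signal may saturate the seam and conceal changes there.

Also confirm that the promoter is dpy-7syn1. Native dpy-7 is weakly expressed in seam cells as they divide, which could cause direct silencing during a long recording.

Check the seam at every stage and for every new array dose. Sparing has only qualitative support, so modest loss remains possible, and experience with spread varies among laboratories. If the seam does fade relative to controls, repeat the recording in a sid-1 mutant. Restored brightness points to RNA transport, and persistent dimming suggests a leaky promoter.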